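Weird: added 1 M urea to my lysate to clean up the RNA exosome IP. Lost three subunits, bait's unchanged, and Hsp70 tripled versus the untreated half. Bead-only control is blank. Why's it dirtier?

Most likely the urea loosened the complex, and Hsp70 in the lysate bound the exposed or partly unfolded surfaces. Even 1 M can strip subunits while leaving antibody binding intact. Your blank beads and unchanged bait fit that.

Drop the urea and clean up after capture. Try three cold five-minute washes with 0.1% NP-40, comparing 150, 300 and 500 mM NaCl. Keep the harshest that retains your subunits, watching DIS3, which is salt sensitive.

If Hsp70 persists, wash twice for ten minutes at room temperature with 2 mM ATP, 5 mM MgCl2 and 100 mM KCl, checking that MTR4 stays if you need it. For greater purity, elute natively and run a glycerol gradient. Meanwhile, use the untreated half.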